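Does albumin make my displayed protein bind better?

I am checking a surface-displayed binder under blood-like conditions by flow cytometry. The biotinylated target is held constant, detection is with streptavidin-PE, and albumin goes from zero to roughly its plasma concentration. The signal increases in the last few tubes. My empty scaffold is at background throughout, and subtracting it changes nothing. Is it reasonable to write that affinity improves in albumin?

Best answer: Those data cannot establish that. With this staining, concentrated albumin can lift the signal of target binders generally. An empty scaffold captures no target, so it has nothing to be lifted and cannot reveal the effect.

The control you need is an unrelated protein that recognizes your target and has no albumin affinity. Display it the same way, confirm that the tag does not bind albumin, and repeat the entire series with both proteins. Keep your scaffold control and add a binder of some irrelevant target.

If both target binders go up and the negatives stay put, you have an assay effect, and should write "target binding was retained." If the negatives go up too, suspect nonspecific staining. If yours lags behind the reference, albumin may be partly competing even though your signal increases.

The effect is only thinly documented and its cause is unknown, so let the reference show how large it is in your hands. An affinity claim would need kinetic measurements, or target titrations with and without albumin, each fitted with its own plateau.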